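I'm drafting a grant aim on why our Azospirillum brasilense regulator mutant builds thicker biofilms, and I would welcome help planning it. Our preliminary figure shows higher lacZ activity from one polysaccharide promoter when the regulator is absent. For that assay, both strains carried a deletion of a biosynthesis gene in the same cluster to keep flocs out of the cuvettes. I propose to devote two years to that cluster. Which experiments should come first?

Start by testing the aim's premise. Your thick biofilms have a working cluster, whereas your figure comes from cells without one, and that defect can exaggerate a regulator's influence. How often this happens is unknown.

Measure the reporter in wild type, each single deletion and the double deletion during one biofilm experiment. Break up the flocs, or normalize every lysate to protein. Calculate the regulator's fold and absolute effects in both backgrounds, then write the aim around the intact-cluster result. If that effect is negligible, widen the aim to other matrix components.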